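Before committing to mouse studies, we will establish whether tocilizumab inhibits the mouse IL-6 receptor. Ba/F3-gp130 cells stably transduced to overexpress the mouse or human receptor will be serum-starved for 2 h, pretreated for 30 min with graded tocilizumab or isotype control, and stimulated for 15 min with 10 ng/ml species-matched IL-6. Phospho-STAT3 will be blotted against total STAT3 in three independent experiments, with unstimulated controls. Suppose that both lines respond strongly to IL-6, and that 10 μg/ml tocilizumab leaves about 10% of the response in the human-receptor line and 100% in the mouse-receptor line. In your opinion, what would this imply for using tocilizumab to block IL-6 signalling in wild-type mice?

I start with what the blot responds to: STAT3 phosphorylated by gp130-associated kinases within minutes of IL-6 engaging its receptor. Could something else supply that signal in the mouse-receptor line and conceal a real block? Ba/F3 cells are murine, so any endogenous receptor would be the mouse one too. Constitutive activity or residual growth factor would show in the starved, unstimulated lanes. A strong rise on adding IL-6 therefore reports the pathway I care about, and the 90% inhibition in the human-receptor line shows that the antibody is active.

My more serious thought is that overexpression could hide inhibition, either by soaking up antibody or by providing spare receptors. But 10 μg/ml is about 67 nM, whereas even a million receptors per cell at a million cells per ml would amount to only about 2 nM, so depletion is implausible. Spare receptors could shift the inhibition curve, but the human receptor is also overexpressed and is blocked well. To turn comparable binding into no inhibition at any dose, the mouse line would need a vastly greater signalling reserve, which is unlikely with the same host cells and approach. Very weak binding isn't strictly excluded, but it would hardly offer useful blockade in an animal.

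If tocilizumab simply didn't recognise the mouse receptor, I would expect exactly this pattern: a full response, indistinguishable from isotype, beside strong inhibition of the human receptor. That fits an antibody raised against the human protein, whose sequence differs substantially from the mouse version.

I would conclude that tocilizumab will not usefully block IL-6 signalling in wild-type mice, and I would not proceed with it for that purpose. I would use an anti-mouse IL-6 receptor antibody such as MR16-1 or 15A7. If tocilizumab itself must be tested, that calls for receptor-humanised mice with human IL-6 as well, since mouse IL-6 does not effectively activate the human receptor.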